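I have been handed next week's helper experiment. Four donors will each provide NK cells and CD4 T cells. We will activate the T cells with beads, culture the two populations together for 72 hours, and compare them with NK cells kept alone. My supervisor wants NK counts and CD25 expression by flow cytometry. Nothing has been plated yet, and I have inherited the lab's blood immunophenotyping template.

That template starts with CD3−CD56+, which assumes that CD3 stays on T cells. During contact, NK cells can pick it up and also become CD4-dim. I could lose anywhere from a few percent to over a third, probably including the helped cells whose CD25 I most want to measure.

So my key job comes before plating. I will label all NK cells with CFSE, controls included, and keep T-only wells. At harvest I will disperse conjugates with EDTA and pipetting, gate live singlets, and take dye-positive cells, allowing for division. CD56 with NKp46 or CD16 will confirm their identity.

Only then will I plot CD3 against CD4, keeping negative and dim cells and dropping those as bright as the T cells beside them. A boundary from NK-only wells would cut off real NK cells.

I will use this gate throughout and report 1 − (strict count/inclusive count) per donor. The evidence is thin and CD4 transfer is only inferred, so I will compare CD25 in dim and negative cells myself.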